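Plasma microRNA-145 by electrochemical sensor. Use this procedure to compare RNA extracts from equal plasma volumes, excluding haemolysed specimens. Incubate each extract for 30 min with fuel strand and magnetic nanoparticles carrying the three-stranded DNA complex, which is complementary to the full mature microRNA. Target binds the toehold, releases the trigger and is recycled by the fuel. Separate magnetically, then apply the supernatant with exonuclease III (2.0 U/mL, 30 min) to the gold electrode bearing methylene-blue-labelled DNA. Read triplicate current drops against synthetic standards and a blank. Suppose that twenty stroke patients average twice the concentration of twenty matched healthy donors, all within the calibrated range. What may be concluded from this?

Let's follow one microRNA-145 molecule. In plasma it is sheltered by protein or a vesicle. Extraction frees it and removes the nucleases, so it should survive the 30-minute incubation under clean conditions. It binds the toehold, displaces the trigger and is released by the fuel to go again. By the time exonuclease arrives, its concentration is already recorded as DNA trigger.

Could another RNA do the same? We would need it to match the toehold and then sustain branch migration, where mismatches impose a steep kinetic penalty. To explain a doubling, that interference would have to rival the true signal and be greater in patients. Unrelated RNA is unlikely to manage this, and the co-transcribed microRNA-143 has a different sequence. The precursor contains our sequence but holds it within a hairpin. End variants of microRNA-145 may count, which hardly changes the interpretation. Target-independent leakage appears in our blank.

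We can conclude that plasma microRNA-145, as measured by this sensor, averages about twice as high in these stroke patients as in matched healthy donors, given comparable handling and extraction. This is an association, and does not by itself establish the tissue source, causation or diagnostic accuracy in individuals.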